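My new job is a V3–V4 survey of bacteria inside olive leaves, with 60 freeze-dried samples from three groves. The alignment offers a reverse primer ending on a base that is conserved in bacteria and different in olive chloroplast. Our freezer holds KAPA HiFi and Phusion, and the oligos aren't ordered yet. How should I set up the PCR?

All my selectivity will sit in one exposed nucleotide. Such a filter lasts only while nothing in the tube can remove it, and proofreading enzymes exist to remove mispaired ends. Both of our polymerases are of that kind. Either could shorten the primer on chloroplast and carry on copying, so a mismatch that might have nearly eliminated those reads would leave me paying to sequence olive.

Reports conflict, and grapevine galls offer one unexplained exception, so for olive this is a suspicion to test.

I'll specify a phosphorothioate bond between the last two bases on the first order, which blocks editing by either enzyme. Buying plain Taq is the alternative. Then I'll sequence a few leaves with standard and modified primers, looking for chloroplast to all but vanish, and size the full run from the lowest bacterial fraction with the new primer.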